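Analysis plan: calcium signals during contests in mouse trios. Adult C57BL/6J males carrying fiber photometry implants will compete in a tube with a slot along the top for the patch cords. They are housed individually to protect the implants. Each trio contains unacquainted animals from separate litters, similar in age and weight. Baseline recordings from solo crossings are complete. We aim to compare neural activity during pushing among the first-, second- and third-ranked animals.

A short tube contest appears to reveal an existing relationship while doing little to create one. Individually housed strangers tested only this way should therefore not be expected to hold steady positions within a week, and averaging their traces by rank could mean averaging by accident.

Before recording contests, each trio will complete six resident-intruder sessions, so that every mouse enters both opponents' cages. Sessions will last 30 to 60 minutes under dim red illumination. From video, we will total each animal's flight, avoidance, curling and upright fending, then compute own duration/(own duration + opponent's duration). We expect this fraction, rather than aggression or body mass, to track rank, with more defensive mice placing lower.

Seven or more days of tube testing will follow, each containing two round robins in opposite orders. For every pair, we will count consecutive repeated outcomes, capped at three and reset to zero by a reversal. Traces will receive rank labels only after four round robins with identical standings.

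Reports from different laboratories disagree, so we will verify that our implanted animals' repeat counts exceed those from simulated random winners.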